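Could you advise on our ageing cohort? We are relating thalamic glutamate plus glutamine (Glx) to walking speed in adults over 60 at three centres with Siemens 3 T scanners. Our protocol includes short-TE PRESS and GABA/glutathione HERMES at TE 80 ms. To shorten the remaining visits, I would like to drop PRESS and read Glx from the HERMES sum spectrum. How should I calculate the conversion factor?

Keep PRESS, because no conversion factor can repair a changed ranking of participants. Although the sum avoids subtraction, its Glx usually has a larger between-subject coefficient of variation in adults than GABA difference Glx, and it can vary with linewidth. Neither dependably reproduces the PRESS ranking.

Experience elsewhere is mixed, so test your existing pairs at each centre. Compute SD/mean and the linewidth correlation for all three estimates, then each HERMES estimate's consistency intraclass correlation with PRESS. Consider switching only if that exceeds roughly 0.75.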